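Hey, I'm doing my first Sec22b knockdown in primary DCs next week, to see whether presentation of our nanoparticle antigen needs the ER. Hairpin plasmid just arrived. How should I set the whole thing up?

I'd deliver the hairpin by lentivirus into bone marrow progenitors, since plasmid transfection of primary DCs is inefficient and activates them. Assuming mouse cells and a puromycin-selectable lentiviral vector, spend next week making virus and allow three weeks overall. Order a second hairpin and a non-targeting control now.

With your lentiviral approval in place, transfect a 10 cm dish of 293T cells with 10 micrograms of vector, 7.5 of psPAX2 and 2.5 of pMD2.G. Collect at 48 and 72 hours, filter at 0.45 microns, concentrate and titre.

Start marrow in 20 ng/ml GM-CSF. On day 2, spin with virus and 8 micrograms/ml polybrene at 800 g for 90 minutes at 32 degrees, then replace the medium. Try MOIs of 5, 10 and 20. From day 4, select with puromycin, usually 2 to 5 micrograms/ml, keeping an untransduced well to confirm killing. Assay around day 8, checking viability, CD11c, MHC I and CD86, and aiming for at least 70% knockdown by western. Plate triple what you think you need, because selection is costly.

Give equal numbers of live DCs a titration of nanoparticles for four to six hours, wash, and add T cells. For ovalbumin, read OT-I CD69 overnight or proliferation at three days. Include empty particles, an uptake measurement and a SIINFEKL titration, plus particle supernatant to catch free antigen. The result you're looking for is reduced particle presentation with normal uptake and peptide responses.

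Be careful with the interpretation, because a Sec22b hairpin can inhibit cross-presentation through off-target effects. Confirm any effect with hairpin-resistant rescue or Cas9 ribonucleoprotein electroporation, which is also your fallback if transduction is poor. Even then, you'll have shown dependence on Sec22b traffic, so add TAP1-deficient DCs to probe the cytosolic route, allowing for their low surface MHC I.

The knockdown may also deplete storage endosomes carrying the aminopeptidase IRAP, whose loss speeds phagosome maturation and impairs cross-presentation even with normal ER delivery. How much this contributes is uncertain, so image IRAP and syntaxin 6 in control and knockdown cells, plotting each against Sec22b per cell. If they fall with Sec22b, check that rescue restores them, and measure phagosomal calnexin and LAMP1 to assess ER delivery and maturation separately before crediting the ER.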